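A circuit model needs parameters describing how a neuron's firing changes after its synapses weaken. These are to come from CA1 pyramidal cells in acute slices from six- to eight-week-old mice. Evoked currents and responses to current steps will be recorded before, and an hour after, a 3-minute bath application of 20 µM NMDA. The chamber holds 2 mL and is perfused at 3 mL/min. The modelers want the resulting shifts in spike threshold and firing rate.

End the NMDA exposure with an immediate 5-minute chase of 100 µM APV, an NMDA receptor antagonist. The need for it follows from how the drug leaves.

In a well-mixed chamber of volume V and flow Q, washout obeys dC/dt = −QC/V, so C(t) = C₀ exp(−Qt/V). Here Q/V is 1.5 per minute, leaving about 1 µM after two minutes. Tissue clears more slowly still. Meanwhile, depolarization relieves magnesium block, so residual NMDA probably sustains the current that keeps the cell depolarized. Some neurons never recover, and parameters fitted to the remainder may describe only resistant cells. Blocking the receptors interrupts this loop without waiting for clearance.

This leads to the following procedure.

1. Record baselines at 32°C in carbogenated solution containing, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate.
2. Deliver 20 µM NMDA in that solution for 3 minutes.
3. Switch to a primed line of 100 µM APV for 5 minutes, with delays matched so that it arrives as NMDA delivery ends.
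4. Restore the original solution and repeat the measurements at 60 minutes.
5. Run time-matched controls with only the APV step. In separate cells, confirm that APV throughout induction prevents depression.

Threshold can rise during an hour of recording alone. The model therefore needs (final − baseline) in treated cells minus (final − baseline) in controls, for each parameter.

Expect a few minutes of firing, recovery of resting potential, and synaptic currents roughly a third smaller. Recovered cells may still fire less during long steps. If depression is absent, look for early APV or carryover.

The evidence for washout failure is qualitative, and the individual benefits of APV, magnesium and ascorbate are unmeasured. Count cells that fail to repolarize in each pilot group, and check APV arrival if failures persist.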